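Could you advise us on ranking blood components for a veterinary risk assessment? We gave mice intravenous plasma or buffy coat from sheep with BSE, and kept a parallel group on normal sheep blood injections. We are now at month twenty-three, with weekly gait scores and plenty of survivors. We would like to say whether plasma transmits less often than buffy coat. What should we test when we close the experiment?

The natural first move is to blot brains and spleens and compare percentages. That could make plasma look too safe. Relative to buffy coat, it tends to yield more disease in which abnormal prion protein is restricted to the cord or is undetectable altogether. Either form can be infectious despite clean blots.

Dissect out the complete cord from every mouse, including the sprightly ones and your controls. Fix neck, chest and lower back segments, and freeze small pieces between them. Run your blots, but also do prion protein immunohistochemistry on all cords, brains and spleens. Get vacuolation graded blind, with the controls defining normal ageing.

Call a mouse infected if it has a resistant band or specific staining. Treat unexplained gait changes or excess lesions alone as suspected disease, even with negative PMCA, and pursue other diagnoses or bioassay. Without cord histology, leave apparent negatives unresolved.

Give the plasma to buffy coat attack rate ratio, with confidence limits, for blot positives, all infections, and infections plus suspects. Sheep blood may behave differently from primate blood, and comparing these ratios will help you check.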